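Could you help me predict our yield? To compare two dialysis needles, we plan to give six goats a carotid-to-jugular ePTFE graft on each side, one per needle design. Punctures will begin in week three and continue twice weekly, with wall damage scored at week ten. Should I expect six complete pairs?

Your layout involves both main drains of a single organ. Where each drain is the other's backup, obstructing the two together can leave fluid accumulating behind them.

Even ordinary ePTFE provokes stenosis near its venous junction, so both jugulars can narrow within about four weeks, causing brain edema and forcing euthanasia. You may therefore get fewer pairs, and the timing could wrongly implicate your needles. Reports from other labs are mixed, so you need to establish your own loss rate.

I would use one graft per goat, preserve the other jugular, and test both needles on separate segments. If two grafts are essential, agree on neurological humane endpoints and follow a small first cohort past four weeks. Provisionally allow for losing a third, which means nine goats for six pairs. Image both veins weekly, and call the veterinarian promptly about bilateral narrowing, however well the grafts flow.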